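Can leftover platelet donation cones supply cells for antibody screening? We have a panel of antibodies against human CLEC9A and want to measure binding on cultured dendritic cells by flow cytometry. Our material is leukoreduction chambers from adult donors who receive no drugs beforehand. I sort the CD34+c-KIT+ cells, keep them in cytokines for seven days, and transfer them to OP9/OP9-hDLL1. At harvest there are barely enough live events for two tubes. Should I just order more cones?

Change the culture before you buy more. Cone progenitors come from non-mobilized blood, and such cells may stall without feeders and do badly on mouse stroma alone. Put them straight from the sorter onto human bone marrow mesenchymal stromal cells (MSCs) mixed 3:1 with OP9-hDLL1. The MSCs probably sustain growth while DLL1 provides Notch signaling. That can mean tenfold more live cells, about a hundred per progenitor, with proportionally more resembling cDC1s.

Each round-bottom 96-well culture needs 2,250 MSCs given 16 Gy and 750 OP9-hDLL1 given 30 Gy, plated a day early and washed gently. Add 1,000 progenitors in IMDM containing 10% fetal calf serum, penicillin/streptomycin and 50 µM β-mercaptoethanol. The cytokines, in ng/mL, are FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5. Do half changes every six to seven days for two to three weeks.

Don't identify your targets by CD141 alone, since monocytic cells also carry it. Not every lab needs MSCs, so split one cone between both feeder mixes and count XCR1+CLEC9A+ cells.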